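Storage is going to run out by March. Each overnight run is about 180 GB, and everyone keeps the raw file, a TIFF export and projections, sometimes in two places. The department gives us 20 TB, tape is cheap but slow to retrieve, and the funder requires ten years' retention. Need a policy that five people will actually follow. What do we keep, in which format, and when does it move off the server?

I'd make the rule "keep the raw file, and treat anything you can regenerate as temporary." Retain the native format with its metadata for ten years, along with a short README, scripts, ROIs and results. Convert to losslessly compressed OME-TIFF only if Bio-Formats can't read the original.

Give each run one folder, named by date, person and experiment. Within a week, a script copies it to two tapes held in separate places and verifies checksums. After 90 days, the raw file leaves the server unless its owner marks it active for another 90. Small projections and results stay online, so people can browse without recalling tapes. TIFF exports go in a scratch folder that clears after 30 days.

Your 20 TB holds about 110 raw runs, or only 28 to 55 with exports and duplicates. At five runs a week, a 90-day window uses about 12 TB. If you run more, shorten it to 60 days.

Before March, archive the oldest runs, test a restore, and then delete their exports and duplicates, giving everyone two weeks' notice. Check when the funder's ten years starts and that IT will migrate the tapes during that time.

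Have one person own the script and an annual restore test. Everyone else only has to name the folder and fill in the README.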